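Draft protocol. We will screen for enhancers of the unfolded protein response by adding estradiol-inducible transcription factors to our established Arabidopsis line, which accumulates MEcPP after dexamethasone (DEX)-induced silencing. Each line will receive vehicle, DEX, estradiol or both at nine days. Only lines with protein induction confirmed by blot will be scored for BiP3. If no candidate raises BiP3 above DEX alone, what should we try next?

Comments. Failed expression would be the usual suspect, but the blots exclude it.

Each candidate, however, is tested together with its inducer against plants receiving neither. Such a comparison assigns the whole package's effect to one component. Similarly, α-synuclein seems to cluster specifically in yeast with faulty lipid synthesis, although an inert protein delivered to the same membrane clusters too.

Here the extra effect could hide a hit. Estradiol can reduce MEcPP-triggered BiP3 induction even without an estradiol-inducible construct, leaving silencing and MEcPP unchanged. A real enhancer might merely cancel that drop and be discarded. Build the following into the first round:

1. Replace the unstressed groups with the parental line on DEX, with and without estradiol.
2. Treat candidates alongside it, using the lowest dose and shortest exposure that induce reliably.
3. Subtract the parent's log2 change with estradiol from each candidate's, and test that interaction.
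4. If estradiol nearly abolishes the response, compare independent constitutive lines with the parent instead.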